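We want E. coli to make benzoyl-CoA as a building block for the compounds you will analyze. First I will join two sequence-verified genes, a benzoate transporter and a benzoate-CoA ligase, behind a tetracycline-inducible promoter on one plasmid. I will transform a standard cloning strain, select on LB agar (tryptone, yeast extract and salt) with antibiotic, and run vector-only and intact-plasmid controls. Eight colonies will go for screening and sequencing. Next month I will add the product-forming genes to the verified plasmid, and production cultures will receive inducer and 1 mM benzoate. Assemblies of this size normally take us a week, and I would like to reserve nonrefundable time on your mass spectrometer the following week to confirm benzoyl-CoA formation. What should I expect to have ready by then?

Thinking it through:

Joining two verified genes is routine, and the controls will distinguish vector background from poor competence. Eight colonies should suffice if correct clones grow normally, since even at 50 percent correct, the chance of missing them all is one in 256. But will they grow normally?

The ligase consumes coenzyme A, and until next month's genes arrive, benzoyl-CoA has no dedicated outlet. Accumulation would tie up a cofactor needed for central metabolism and lipid synthesis. Does withholding inducer prevent that? Tetracycline promoters can be tight, but some expression from a multicopy plasmid is plausible. A little transporter should barely burden the membrane, whereas a little enzyme keeps turning over.

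Is there any substrate before benzoate is added? LB is undefined, and yeast extract and tryptone can carry traces of benzoate and related aromatic acids. Would traces be enough? A billion cells hold about a microliter of cytoplasm, so a CoA pool around one millimolar amounts to one nanomole. A single milliliter of medium with just one micromolar substrate matches that. A young colony has far fewer cells, draws on the surrounding agar, and carries a transporter that improves uptake. CoA synthesis and native thioesterases may compensate, but I cannot assume they keep pace.

What would that look like? Correct clones would grow slowly or never appear, while empty vectors and mutants with a broken promoter or ligase would form the healthy colonies. Both controls could behave normally, and picking more large colonies would not help. I do not know the leak or the substrate level, so failure is uncertain, but the risk seems too substantial for a nonrefundable booking.

By that week, expect that you may still be troubleshooting, with few colonies or defective inserts and no sample to analyze. I would recover, select and grow the transformants in defined glucose medium with the strain's required supplements, and reserve the spectrometer only once whole-plasmid sequencing confirms an intact clone.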